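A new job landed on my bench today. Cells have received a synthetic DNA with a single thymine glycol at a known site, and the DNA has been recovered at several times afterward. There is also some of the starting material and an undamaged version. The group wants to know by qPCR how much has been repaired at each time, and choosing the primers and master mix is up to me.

I need unrepaired molecules to amplify badly. Stopping my primer short of the lesion allows enough read-through to mimic repair. So I'll put its penultimate base, an A, opposite the glycol and end it one nucleotide beyond. Far from bridging the block, that should hold damaged DNA back roughly five to six cycles. The mix must contain non-proofreading Taq, because proofreading shrinks the delay to about one. This placement may vary with sequence, so I'll check endings from −1 to +2 on pure damaged and undamaged DNA.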